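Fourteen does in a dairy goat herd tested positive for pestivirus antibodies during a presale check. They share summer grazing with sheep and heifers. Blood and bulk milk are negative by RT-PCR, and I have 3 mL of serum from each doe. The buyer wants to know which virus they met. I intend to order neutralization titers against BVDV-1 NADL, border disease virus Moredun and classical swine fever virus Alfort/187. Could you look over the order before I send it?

Your order needs genotype 2 classical swine fever virus (CSFV). Alfort/187 belongs to genotype 1, and antibodies to the CSFV-related ovine pestivirus can neutralize it less well than they neutralize border disease virus (BDV), while reacting strongly with genotype 2. If your does picked up that virus at pasture, your three strains could return a convincing but false diagnosis of border disease.

1. Ask a laboratory authorized for CSFV to run Diepholz and Catalonia01 beside Alfort/187 from the outset. Both are genotype 2, but a serum can react quite differently with each.
2. Keep NADL and Moredun. Add bovine viral diarrhea virus 2 (BVDV-2), a local BDV and, if available, the ovine pestivirus itself.
3. Have everything titrated side by side to endpoint, allowing for titers in the tens of thousands.
4. For each doe, keep the highest titer per virus species, without averaging the CSFV genotypes. Divide the top species' value by the next. A ratio of four or more identifies the closest panel member, and the does should agree before you label the herd.
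5. Accept probable BDV only if it also beats genotype 2 CSFV. If genotype 2 stands at least fourfold above BDV and BVDV, suspect a CSFV-related virus, however weak the Alfort/187 result. Contact the veterinary authority, because these titers can neither prove nor exclude CSFV itself.
6. Use a CSFV E2 blocking ELISA as support, remembering that it cannot distinguish CSFV from its ovine relative. At kidding, collect placentas and samples from fetuses or weak kids, and sequence any viral RNA. CSFV PCR aimed at the 5′ untranslated region can cross-react too.

This advice rests on limited evidence from recently infected sheep, and the pattern's specificity is unknown. Goats, older infections and mixed exposures may behave differently, so tell the buyer that the typing is provisional until a sequence confirms it.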